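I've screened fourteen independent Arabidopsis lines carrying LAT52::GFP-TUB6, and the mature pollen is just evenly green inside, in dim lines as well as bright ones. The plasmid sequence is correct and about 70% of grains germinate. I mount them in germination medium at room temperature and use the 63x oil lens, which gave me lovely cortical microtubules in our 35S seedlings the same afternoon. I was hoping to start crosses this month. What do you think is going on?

My best bet is the choice of marker. Tagged tubulins tend to stay diffuse in Arabidopsis pollen grains, even pollen isoforms under their own promoters, perhaps because they incorporate poorly or free GFP-tubulin masks the filaments. Getting the same result in dim lines argues against simple overexpression, while your germination rate and seedling images largely clear the pollen and microscope.

Rather than screen more of these, I'd request or build a line with the MAP4 microtubule-binding domain (MBD), as LAT52::mCherry-MBD or LAT52::mEGFP-MBD, which can label both grains and tubes. Results with these markers vary between labs, so check both your current lines and the replacement.

The quickest test is to germinate three or four dim to moderate lines for two to four hours and look at growing tubes lying against the coverslip. Take confocal sections about 0.3 µm apart through the nearest cortex, at least 20 µm behind the tip, since the apex normally looks diffuse. Keep the mount thin, because an oil lens loses contrast quickly with depth in medium. Longitudinal filaments in the shank would make a line usable for tubes, though not necessarily for grains.

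If the tubes are also uniformly green and you want to know why, fix transgenic and wild-type pollen, both grains and tubes, and stain with anti-alpha-tubulin and a red secondary. Extraction washes out much of the soluble pool, so GFP filaments that appear only then indicate masking, whereas red filaments without GFP indicate a problem with the fusion. In that case, an anti-GFP blot will check the less likely explanation of cleavage, with intact fusion near 77 kDa and free GFP near 27 kDa.

You can still cross this month if someone can spare a flowering MBD plant, but making your own will take a few months. Use two or three moderate lines with filaments in grains and tubes and normal germination, growth and seed set, favouring T1 plants with about half their pollen fluorescent, as expected for a single insertion locus. Compare them with immunostained wild type, since excess MBD can bundle microtubules. I'd only cross your TUB6 lines if they pass the tube test and tubes are all you need.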